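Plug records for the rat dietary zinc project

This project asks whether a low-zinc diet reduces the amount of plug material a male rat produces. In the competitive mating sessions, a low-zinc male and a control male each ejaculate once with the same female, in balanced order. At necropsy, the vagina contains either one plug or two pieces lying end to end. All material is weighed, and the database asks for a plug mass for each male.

Pieces that separate cleanly after two matings can still contain material from more than one male. This is known from limited bank vole evidence, which does not tell us how often it happens in rats.

1. Log the location and weight of each piece, and their sum, since these hold true whoever produced them.
2. Leave both males' mass fields missing for two-piece or otherwise suspect plugs. Any second-male material in the cervical piece would be credited to the wrong diet, and a balance cannot detect it.
3. Report how many cases you omit from the mass comparison, so readers can judge the loss.
4. Keep those cases for retention analyses, but mark visual calls as unconfirmed. Even intact plugs can be fused, and confirming origin requires isotope labelling one male.
5. Compare diets using plugs from single matings after at least seven days' rest. These have one possible source, and the rest lets secretions replenish.
6. Substitute seminal vesicle mass only after showing that it predicts single-male plug mass in our rats, because that relationship cannot be assumed.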